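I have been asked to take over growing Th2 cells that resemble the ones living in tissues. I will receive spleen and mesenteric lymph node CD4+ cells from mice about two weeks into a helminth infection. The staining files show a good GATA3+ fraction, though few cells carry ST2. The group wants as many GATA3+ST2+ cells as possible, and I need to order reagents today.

What do these cells still lack? The worm has already supplied the priming, so my job is to supply the tissue cue. I would normally order anti-CD3/CD28, but that would expand GATA3+ cells with hardly any ST2. Even with IL-33 on top, I would get a smaller share and a smaller count of ST2+ cells than without the antibodies. I can cross off IL-4 and anti-IFN-γ as unnecessary too.

That leaves human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, given at plating. I will put total CD4+ cells in uncoated 12-well plates, 1.2 mL per well at 0.5 million/mL in complete RPMI, and wait five days. TSLP is only worth buying with IL-25, each used at 25 ng/mL, and that larger harvest is less well characterized.

I will borrow enough anti-CD3/CD28 for a control, run IL-2 alone beside it, and compare absolute GATA3+ST2+FOXP3− counts and secreted amphiregulin. Those wells matter especially if our worm is not Heligmosomoides polygyrus, the only model supporting this recipe.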